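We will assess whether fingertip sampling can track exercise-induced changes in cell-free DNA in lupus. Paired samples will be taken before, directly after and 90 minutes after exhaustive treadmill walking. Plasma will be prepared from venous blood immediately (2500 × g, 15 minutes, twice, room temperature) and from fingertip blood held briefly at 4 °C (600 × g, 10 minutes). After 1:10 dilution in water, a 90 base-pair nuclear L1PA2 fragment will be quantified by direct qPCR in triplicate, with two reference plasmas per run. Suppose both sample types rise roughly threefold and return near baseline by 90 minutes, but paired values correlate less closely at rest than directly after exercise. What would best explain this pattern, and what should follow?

Let's put rough numbers up. Resting cell-free DNA might be 10 to 20 ng/mL, equal to only two or three cells per microlitre, against about 5,000 leukocytes per microlitre of blood. Could the gentler spin leave enough behind? At 600 × g, leukocytes travel on the order of centimetres per minute, so ten minutes amply clears a tiny tube. Platelets remain, but they have no nuclear L1PA2 target, and 2500 × g is unlikely to rupture many fresh leukocytes.

We could still pick up a little DNA from squeezing the finger or disturbing the buffy coat. However, a constant background equal to the resting concentration would turn a threefold rise into a twofold one. Both sample types rise about threefold, so any such background is probably modest.

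Now we set noise beside the spread between people. Suppose the true resting SD is 4 ng/mL and each method adds independent error of 3. The correlation is 16 divided by 25, or about 0.64. If exercise triples the spread while that error stays similar, we get 144 divided by 153, or about 0.94. Purely proportional error would not produce this improvement, but small additive collection and assay errors would.

Our best explanation is therefore a narrow, low resting range in which noise counts for more. Fingertip sampling can track the exercise response, while single resting values are less interchangeable with venous ones. We should examine Bland-Altman agreement at each time and for within-person changes, standardise free-flowing collection, and take two baseline fingertip samples. Matching the spins is worth testing only if we need interchangeable absolute concentrations.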